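Why count holes in gelatin twice? I have been reading that cells digest it both beneath themselves and far away, the latter probably through enzymes shed in vesicles. Distant digestion can change much more, so a combined count understates it. What I take from this is that a sluggish component mutes a responsive one.

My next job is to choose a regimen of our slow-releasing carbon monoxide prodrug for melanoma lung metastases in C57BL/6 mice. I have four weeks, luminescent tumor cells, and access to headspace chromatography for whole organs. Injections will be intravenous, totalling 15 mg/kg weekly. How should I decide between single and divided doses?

Whole-organ CO would be another combined count, in which a large, steady part can mask a small change. Endogenous CO matches the digestion beneath cells, and the prodrug's contribution matches the distant holes. That background probably explains why a working regimen can leave lung CO flat. I might favor the big injection merely because it is easier to detect.

I cannot sort CO by origin as I could sort holes by position, so response and tolerability must decide. I will run 5 mg/kg three times weekly alongside 15 mg/kg once weekly, each against its CO-depleted product, with about six mice per group. I will image weekly and keep the tolerated schedule that best slows growth, without requiring any rise in lung CO.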